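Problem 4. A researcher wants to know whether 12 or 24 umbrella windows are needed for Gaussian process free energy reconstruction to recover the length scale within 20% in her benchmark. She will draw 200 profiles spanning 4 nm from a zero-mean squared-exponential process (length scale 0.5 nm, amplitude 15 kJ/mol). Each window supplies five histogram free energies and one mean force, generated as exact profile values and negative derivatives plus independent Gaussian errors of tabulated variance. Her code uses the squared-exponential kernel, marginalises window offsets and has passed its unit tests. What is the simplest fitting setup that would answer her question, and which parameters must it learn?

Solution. Start by comparing the model that generates the data with the model that fits them. Both are zero-mean squared-exponential processes, so there is no kernel mismatch to absorb. Differentiation is linear, which makes free energies and mean forces jointly Gaussian, with covariances given by the kernel and its derivatives, including the minus sign for force.

Next consider the noise. Real umbrella sampling produces correlated histogram errors and imperfectly estimated variances, which can justify fitting an additional noise term. Her errors are independent by construction and their variances are tabulated. Those values belong on the covariance diagonal, and nothing about them needs learning. Likewise, the unknown constant in each window is already marginalised, leaving four informative free energy differences and one force per window.

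The amplitude deserves a little more thought, because force variance depends on amplitude squared divided by length scale squared, so the two can trade off. For an unknown molecular profile she would normally fit both. In this benchmark, however, every profile comes from a process with amplitude 15 kJ/mol, and she can fix that value. Her conclusion will then apply to this known-amplitude benchmark.

Finally, check that the comparison is meaningful. Twelve windows across 4 nm are about 0.33 nm apart and twenty-four are about 0.17 nm apart, both closer than the 0.5 nm length scale. Neither design is ruled out by spacing, although a profile only eight length scales long will give some scatter in the estimates. Measuring that scatter is the purpose of the 200 draws, which determine a success rate near 90% with a standard error of about two percentage points.

She should therefore learn only the length scale, maximising the marginal likelihood separately for each profile with amplitude and noise fixed. Running both window counts on the same profiles and comparing the fractions of estimates between 0.4 and 0.6 nm answers her question. Since the fitted model matches the generator, there is little doubt that this suffices.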